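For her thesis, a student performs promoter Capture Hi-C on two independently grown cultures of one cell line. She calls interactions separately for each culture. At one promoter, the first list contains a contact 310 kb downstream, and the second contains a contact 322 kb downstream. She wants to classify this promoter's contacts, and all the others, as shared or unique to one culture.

**1. Should she classify these two contacts as unique because their fragments differ?**

No. Sparse sampling frequently displaces a loop's call by several fragments, even when both replicates are good. Identical-fragment agreement also reflects the caller: ChiCMaxima gives less than 10%, whereas GOTHiC gives up to about 50%. The larger percentage does not establish better loops.

**2. How should she decide which contacts are shared?**

She should measure the separation between every call and the closest call for that bait in the other culture, then select a cutoff from the resulting distribution. At the usual starting value of 20 kb, these calls, 12 kb apart, count as shared. She should present exact agreement beside the higher, tolerant figure and specify the denominator.

**3. What can she conclude, and what must she check?**

The promoter probably contacts that region in both cultures, but the cutoff is too broad to locate a particular enhancer. Because labs have had mixed outcomes, she should plot both quantile-normalized, smoothed profiles together and confirm that the calls belong to one peak.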